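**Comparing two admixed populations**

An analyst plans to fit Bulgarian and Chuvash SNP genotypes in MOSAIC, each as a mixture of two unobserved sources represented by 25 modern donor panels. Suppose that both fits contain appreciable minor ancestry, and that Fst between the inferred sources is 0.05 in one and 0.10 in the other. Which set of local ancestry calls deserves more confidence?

Those values cannot decide it, because source Fst is nearly unrelated to expected accuracy across real human MOSAIC fits. Rst, which summarises how differently the panels relate to the sources, predicts it modestly.

Estimate Fst, F, between each reconstructed source, a or b, and every panel p. Averaging [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over panels gives Rst. Averaging [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G] over ancestries, for haploid ancestry probabilities X at G positions, gives expected accuracy. Favour a fit that is stronger on both, even if its sources are less divergent.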